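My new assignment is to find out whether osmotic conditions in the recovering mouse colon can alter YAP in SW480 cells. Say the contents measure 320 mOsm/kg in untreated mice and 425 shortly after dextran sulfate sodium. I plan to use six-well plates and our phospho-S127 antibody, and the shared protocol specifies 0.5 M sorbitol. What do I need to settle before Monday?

The concentration matters most. I need to reproduce 425 − 320 = 105 mOsm/kg, which is about 0.1 M added sorbitol. The shared protocol would overshoot nearly fivefold.

I can't just scale the answer down afterward. HEK293T cells respond to 0.4 M with more phosphorylated YAP, but HeLa cells respond to 0.1 M with less, within 20 minutes and by way of OXSR1. Intensity might be responsible, or the cultures' baseline state might be. In SW480, an hour at 0.1 M increases active RhoB and F-actin through OXSR1, so this line does sense the mild dose.

Since groups disagree on how YAP responds, I need to see the direction in our stock of cells. Four wells will get 0, 0.1, 0.2 and 0.4 M for 20 minutes, all at one confluence and serum level. I'll divide phospho-S127 by total YAP and use a duplicate plate for CTGF qPCR before saying anything about activation.

Monday's protocol will list 0.1 M as the colon condition.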